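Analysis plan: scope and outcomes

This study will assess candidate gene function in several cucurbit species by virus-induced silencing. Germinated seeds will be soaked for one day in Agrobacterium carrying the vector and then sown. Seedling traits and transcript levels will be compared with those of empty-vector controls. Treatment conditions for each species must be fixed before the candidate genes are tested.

Injection densities will not be adopted by default, because in soaked bottle gourd, phytoene desaturase (PDS) bleaching falls from around nine-tenths of seedlings at OD600 0.4 to around a quarter at 1.0. As that optimum may not transfer, each new species or vector will receive PDS soaks at 0.2, 0.4 and 1.0, with about 30 seeds each and an empty-vector control. Survivors and bleached plants per seed treated will be recorded three weeks after sowing. Uniformly poor bleaching will prompt inoculum checks and peeling. We will use 0.4 if all perform well, and otherwise the highest-yielding density.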